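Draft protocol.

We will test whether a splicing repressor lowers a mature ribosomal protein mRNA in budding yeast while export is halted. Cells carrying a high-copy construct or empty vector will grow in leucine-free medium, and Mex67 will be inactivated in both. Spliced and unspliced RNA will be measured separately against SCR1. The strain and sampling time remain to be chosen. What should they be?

Comments. Your only comparison group is itself heavily perturbed. If a control shifts the outcome the same way as the treatment, the gap between them narrows. Psychologists meet this when a calm nature video, watched alone in dim light, produces some of the detachment that their real induction is meant to cause.

Halting export could similarly lower the message in your empty-vector cells, making a good repressor appear ineffective. Specifically, the nuclear exosome can degrade retained mature mRNA. Other groups' findings are inconsistent, so build in the check.

1. Use mex67-5 rrp6Δ to stabilise retained RNA, alongside both single mutants and wild type.
2. Sample at 25°C, then shift to 37°C.
3. Check that losing Rrp6 raises spliced RNA in blocked empty-vector cells.
4. Pilot 15 to 120 minutes, and harvest as soon as old mRNA has largely cleared and the control has enough spliced transcript to show a severalfold decrease.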